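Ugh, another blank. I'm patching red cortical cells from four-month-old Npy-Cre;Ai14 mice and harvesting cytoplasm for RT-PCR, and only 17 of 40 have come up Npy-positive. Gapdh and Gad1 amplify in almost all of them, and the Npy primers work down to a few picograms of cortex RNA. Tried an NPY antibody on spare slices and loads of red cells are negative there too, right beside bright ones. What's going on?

Most likely many of your red cells no longer express Npy. Ai14 stays on permanently after even transient Cre expression, so it records their history. Your controls and the independent antibody result argue against failed harvesting. Low or activity-dependent expression could explain some blanks too.

1. Run RNAscope for Npy, Cre and tdTomato. Red cells lacking both Npy and Cre support past expression, a few Npy puncta suggest low expression, and Cre without Npy suggests an unfaithful driver.
2. To enrich for current expression, inject AAV-FLEX-GFP into adults and patch green cells three weeks later. NPY-hrGFP mice are the alternative if the driver is unfaithful or you want to avoid surgery.

Keep your 40 recordings, grouped by Npy detection, and test leftover cDNA for Sst and Pvalb to help identify the negatives.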